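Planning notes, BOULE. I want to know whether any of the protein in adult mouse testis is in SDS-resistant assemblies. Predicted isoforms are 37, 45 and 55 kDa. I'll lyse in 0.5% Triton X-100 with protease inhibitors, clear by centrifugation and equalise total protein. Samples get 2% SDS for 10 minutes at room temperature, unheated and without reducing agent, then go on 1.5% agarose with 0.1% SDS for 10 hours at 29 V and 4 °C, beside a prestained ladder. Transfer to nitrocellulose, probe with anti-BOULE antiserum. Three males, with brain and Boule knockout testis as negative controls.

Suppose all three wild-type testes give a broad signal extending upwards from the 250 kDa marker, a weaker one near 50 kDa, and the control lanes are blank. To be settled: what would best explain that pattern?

Your ladder consists of denatured polypeptides, whereas your samples are unheated and unreduced, so I would first ask whether monomeric BOULE could simply run slowly. Agarose gives only approximate sizes, but a 37 to 55 kDa protein would need to appear at least fivefold larger. Your signal near 50 kDa shows that BOULE can run about where expected in the same lane. Bound RNA could retard it, but 2% SDS should disrupt ordinary RNA binding when nothing has been crosslinked.

Disulfides also survive your treatment, and they can form during lysis. However, BOULE comes from a reducing cytoplasm, and incidental oxidation should mostly give dimers and small adducts. Moving most of the signal above 250 kDa, with little in between, would require extensive crosslinking. That seems less likely than existing assemblies, although an aliquot lysed with N-ethylmaleimide and another treated with DTT at room temperature would test it.

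The knockout also differs by more than BOULE, because its spermatogenesis arrests at the round spermatid stage. A cross-reacting protein from later cells would therefore vanish too. But that protein would have to dominate the antiserum's signal, and the heavily crosslinked structures of late spermatids should largely pellet from your Triton lysate. With a plausible monomer disappearing alongside the smear, BOULE is the simpler explanation for both.

I would read the pattern as BOULE in heterogeneous, high-molecular-weight SDS-resistant assemblies, plus a smaller monomer pool whose isoforms the gel cannot resolve. That answers your question with a yes. The pattern is compatible with amyloid-like material, but it does not establish that structure or show that BOULE is the only component. The relative intensities are only a rough guide to the fraction assembled, since clearing can remove the largest species and transfer varies with size.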